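Does a stain that mostly marks one cell type identify every cell it marks? In macaque cortex, SMI-32 is used to recognise pyramidal neurons, but also stains some large cells that are probably interneurons. A receptor confined to interneurons can thus appear pyramidal. Whenever a label is shared, an overlooked minority may supply the entire finding.

**Worked case**

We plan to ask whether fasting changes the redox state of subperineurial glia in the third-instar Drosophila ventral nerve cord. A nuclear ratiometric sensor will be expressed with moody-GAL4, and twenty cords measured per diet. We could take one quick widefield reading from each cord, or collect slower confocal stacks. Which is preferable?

A single reading leaves cell identity entirely to the driver, as the cortical example leaves it to the antibody. Any other labelled glia are the counterparts of the probable interneurons, and their response to fasting would be reported as subperineurial.

In the brain 24 hours after hatching, moody-GAL4 marks close to half of neuropil glia as well as most subperineurial glia. Similar overlap in an older nerve cord is a suspicion that needs checking.

Choose the stacks, which preserve position. First stain age-matched cords from both diets for the glial protein Repo, classify nuclei anatomically without consulting the sensor, and count how many of each class express it. Then analyse subperineurial nuclei at the surface separately from any labelled nuclei bordering the neuropil.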